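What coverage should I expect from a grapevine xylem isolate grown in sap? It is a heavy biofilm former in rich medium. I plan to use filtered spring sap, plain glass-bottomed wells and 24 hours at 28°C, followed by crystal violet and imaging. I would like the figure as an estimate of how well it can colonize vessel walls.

You are measuring adhesion to one material in order to learn about another. Stickiness belongs to the cell, the liquid and the solid together, so success in broth doesn't guarantee that a substitute surface will work in the natural fluid. With glass standing in for the vessel wall, your estimate may well come out low. Coverage in sap can be only about a tenth, probably for lack of cellulose, although nobody can promise that figure for your isolate.

Sparse staining on bare glass therefore wouldn't show that you have a poor colonizer. Add wells treated overnight at 37°C with 20 mg/mL carboxymethyl cellulose–dopamine, containing 20 µL of 1 M NaOH per mL, and rinse them three times. A roughly sixfold gain is possible, on thin evidence. Image at least ten fields per condition, and include coated wells without cells, since the coating may take up the dye.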